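A dissected lymph node comes wrapped in a capsule, with stubs of vessels attached. Bacteria caught in these wrappings grow on a culture plate just like those from the immune tissue within, so grinding up the node overstates entry.

Similarly, a moderate spin of permeabilized cells leaves small membrane sacs floating among the soluble contents. Proteins shut inside them are tallied as having escaped into the cytosol. Each measurement sweeps in adjacent material and assigns it to the target.

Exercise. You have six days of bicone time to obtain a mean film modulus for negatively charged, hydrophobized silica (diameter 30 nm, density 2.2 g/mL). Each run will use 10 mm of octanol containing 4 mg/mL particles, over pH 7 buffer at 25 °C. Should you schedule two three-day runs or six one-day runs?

Solution. The interface is the target, and sediment above it is the equivalent of the capsule's bacteria or the sacs' cargo. Water taken up by octanol probably aggregates the silica, which can settle onto an interface that repels it. The modulus then grows without a plateau, and replicates merely reproduce the overestimate.

Neither schedule is justified yet, and presaturating to save time may accelerate settling. Beforehand, track haze and supernatant concentration for three days in dry, partly wet and saturated oil, and dry oil over buffer, matching vessel material and depth. Convert the concentration lost, Δc, into monolayers using N ≈ ΔcH/(0.6ρd), with oil depth H, particle density ρ and diameter d. Here, losing just 1% deposits about ten.

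Check by pendant drop tension, against a particle-free blank, whether there is evidence of adsorption at all. If there is, and water promotes settling, fill the six days with dried-oil runs that each end before appreciable deposition.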